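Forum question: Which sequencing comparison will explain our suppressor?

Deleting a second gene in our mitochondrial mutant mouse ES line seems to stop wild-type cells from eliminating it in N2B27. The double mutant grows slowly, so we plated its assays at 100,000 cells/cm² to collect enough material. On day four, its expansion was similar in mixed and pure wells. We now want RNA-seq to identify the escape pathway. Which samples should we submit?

Best answer: Establish that there is an escape before sequencing it. Your plating alone could produce this result, because crowding can protect losers, probably by depleting L-proline. Without proline, their protective ATF4 response stays on, and RNA-seq could mistake starvation for your pathway.

Retest single and double mutants against wild type near 20,000 total cells/cm², with density-matched monocultures and daily medium containing about 0.2 mM proline. Include half and twice that density, since not every lab sees this trend. Sequence day-three samples only if double mutants persist where single mutants are eliminated.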